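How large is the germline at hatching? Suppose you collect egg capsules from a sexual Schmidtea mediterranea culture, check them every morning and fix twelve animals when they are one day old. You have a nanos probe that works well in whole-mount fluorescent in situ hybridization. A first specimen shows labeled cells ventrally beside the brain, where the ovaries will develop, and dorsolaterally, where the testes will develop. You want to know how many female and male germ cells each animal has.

A hatchling germ cell is identified by two transcripts together, nanos and piwi-1. Expect about 60% of the nanos-positive cells beside the brain to lack piwi-1. They are probably somatic, and including them makes the female total about 2.5 times too large. They do transcribe nanos, so better staining will not remove them. Dorsolateral nanos-positive cells essentially all express piwi-1, leaving the male total unaffected.

Begin by detecting the two transcripts in separate channels, with DAPI to mark nuclei. You need both because piwi-1 also labels neoblasts. Acquire confocal stacks of the anteroventral and dorsolateral regions, and score them separately, leaving out the eyes.

Before rejecting any cell, verify the stain. Neoblasts at the same depth should be distinct, and nearly every dorsolateral nanos-positive cell should show piwi-1. Otherwise, suspect weak detection.

Next, step through individual sections, judging each channel on its own, and accept a cell only when both signals surround the same nucleus. Projections can place a neoblast over a neighboring cell and create a false match. Report double-positive cells per animal for each region, and list nanos-only cells outside that total.

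A third probe, klf4l, is useful only for subdividing the population. Cells carrying it should also show piwi-1. It marks almost all male germ cells but just over half the female ones, so requiring it undercounts. Accepting either klf4l or nanos preserves the original excess.

To rescue older counts, multiply each region's nanos count by its coexpressing fraction, preferably measured in age-matched animals with uncertainty calculated across individuals. Failing that, report estimates using 0.4 for female and 1.0 for male cells. These factors have limited support and apply only to one-day-old sexual animals of this species. In juveniles and adults, position must also guide scoring, because ventral yolk progenitors express all three markers.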